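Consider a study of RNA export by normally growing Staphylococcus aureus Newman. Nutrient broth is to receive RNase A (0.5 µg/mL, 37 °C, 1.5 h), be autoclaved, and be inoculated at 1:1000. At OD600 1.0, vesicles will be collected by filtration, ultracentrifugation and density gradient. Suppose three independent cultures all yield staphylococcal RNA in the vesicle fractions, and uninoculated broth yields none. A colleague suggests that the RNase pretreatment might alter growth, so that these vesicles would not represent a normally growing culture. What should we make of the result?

RNase A cuts RNA carried over in the broth ingredients into small fragments, reducing the background that could be mistaken for bacterial RNA. It leaves the peptides, salts and vitamins that support growth intact, and the digested nucleotides remain in the medium. At 0.5 µg/mL, the enzyme itself is roughly one part in ten thousand or less of the broth's nutrients.

Could the treatment still disturb growth? We would need the cells to depend on intact external RNA, or to be harmed by leftover enzyme. S. aureus needs no such RNA and secretes a nuclease of its own. RNase A is tough enough that some activity may survive autoclaving, but it has no ready route into the cytoplasm, and outside the cells it could only reduce the exposed RNA we recover.

We can therefore treat these as normally growing cultures. With three positive cultures and a negative broth control, we conclude that Newman releases RNA that purifies with its extracellular vesicles under these conditions.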